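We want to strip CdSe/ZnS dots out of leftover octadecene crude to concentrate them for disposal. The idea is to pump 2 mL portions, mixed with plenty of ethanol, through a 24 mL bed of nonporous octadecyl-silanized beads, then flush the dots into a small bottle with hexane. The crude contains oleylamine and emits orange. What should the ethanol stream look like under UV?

Expect some orange in it. You're counting on particles being caught because they have come out of solution. But a bed that works by keeping a liquid skin on its grains has little hold on particles thrown out of that skin, especially while the skin itself is dissolving.

Ethanol has both effects here: the beads carry less octadecene, and the dots form flocs that don't cling. How much escapes isn't known, but you'd be spreading dots across two bottles.

Condition and load with methanol instead. The oil stays separate from it and spreads over the beads, dots included. For disposal you can skip ethanol entirely. If you ever want cleaner dots, use that stronger extractant only after capture and a methanol wash: about 2 VE of methanol, then 0.5 VE of ethanol, where VE elutes 99.5% of a dye pulse. Even then recovery is only around 80%, so collect every outflow as cadmium waste.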